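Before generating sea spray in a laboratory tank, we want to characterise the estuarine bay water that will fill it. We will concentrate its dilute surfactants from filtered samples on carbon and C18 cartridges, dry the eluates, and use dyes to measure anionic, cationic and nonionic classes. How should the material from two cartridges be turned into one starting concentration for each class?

Most people would pool the eluates, since amounts add. Readings need not: in some estuarine water, pooling before drying lowers all three and can hide cationics. The addition must therefore follow measurement. Dry each eluate separately, redissolve it in volume v, about 4 mL, and run all three assays on each. Blank-corrected concentrations c₁ and c₂ represent amounts c₁v and c₂v, so a sample of volume V gives C = (c₁ + c₂)v/V. Use this sum as each class's starting value, entering cationics as a minimum if anionics are present.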